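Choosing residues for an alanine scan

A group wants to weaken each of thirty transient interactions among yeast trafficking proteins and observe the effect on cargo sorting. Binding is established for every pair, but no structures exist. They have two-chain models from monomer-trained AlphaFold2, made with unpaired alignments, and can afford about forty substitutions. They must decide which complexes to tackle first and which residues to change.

Useful mutations require a correct pose, so screen the models by interface energy first. Confidence scores, including interface pLDDT, more readily confuse roughly correct poses with wrong ones. Run Rosetta FastRelax with backbone and side chains constrained and ramping off, then calculate REF15 cross-interface energy in InterfaceAnalyzer. Favour models at about −16 Rosetta units or lower, even with middling confidence, and mutate residues buried by the partner. Because laboratories report mixed results, first verify the advantage and cutoff on similar solved complexes.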